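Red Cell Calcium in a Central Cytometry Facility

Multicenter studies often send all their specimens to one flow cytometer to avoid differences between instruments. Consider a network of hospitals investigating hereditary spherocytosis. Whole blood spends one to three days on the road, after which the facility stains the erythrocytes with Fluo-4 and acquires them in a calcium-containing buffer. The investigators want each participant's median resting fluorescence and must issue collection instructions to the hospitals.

The most important instruction is to collect into citrate-phosphate-dextrose-adenine (CPDA) and transport at about 4°C. A cytometer, like a microscope, reports the state of the cells it receives, including any damage acquired on the journey.

Ambient heparin is tempting because it leaves plasma calcium available and ion pumps active. Active cells, however, exhaust their fuel. They lose ATP, swell and admit calcium more readily, which raises the apparent resting level. EDTA does not prevent this at room temperature. Either chilling or CPDA can maintain the baseline for roughly three days, and combining them leaves a margin for failed cooling. Chelation itself has little effect on the signal from fresh cells.

At the hospital, the tube is filled to its nominal volume and refrigerated without delay. Plain citrate is unsuitable because it provides neither glucose nor adenine. The blood is packed apart from the coolant to avoid freezing and dispatched promptly with a healthy specimen treated identically.

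At the facility, cells are washed and stained in buffer containing glucose and calcium. Because reintroducing calcium may briefly overload them, acquisition begins at a fixed time on the plateau of a previously recorded time course. Lysed cells are missing from the red cell gate, and their loss can conceal an abnormal population. Each specimen therefore needs the following check:

Hemolysis (%) = 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin.

This practice rests on limited microscopy evidence from healthy blood, and experience among laboratories is mixed. Its extension to cytometry is reasonable but untested. Before enrollment, the facility should run patient and control blood fresh and after 24, 48 and 72 hours under shipping conditions, including periodic agitation. Each median is divided by the donor's fresh median, and a delay is permitted only when drift is small compared with the effect sought. Cold-sensitive conditions such as cryohydrocytosis require their own validation. Unstable specimens call for fresh, local measurement.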